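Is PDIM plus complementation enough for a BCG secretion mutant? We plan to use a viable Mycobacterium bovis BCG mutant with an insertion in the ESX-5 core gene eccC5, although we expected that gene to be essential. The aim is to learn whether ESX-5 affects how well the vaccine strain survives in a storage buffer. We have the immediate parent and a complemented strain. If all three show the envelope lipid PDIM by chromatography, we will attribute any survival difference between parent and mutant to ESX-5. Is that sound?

Plate all three strains on ampicillin plus clavulanic acid before testing storage. Viable ESX-5 core mutants of M. tuberculosis can make PDIM yet be hypersensitive to this pair, even after complementation. That rests on thin evidence from CDC1551 transposon mutants, so in BCG it is a risk to check. Still, recovering a mutant in an essential gene favors suppressors in any organism, and one lipid cannot certify an envelope.

First verify that complementation restores PE_PGRS secretion. Grow the strains to an OD600 of 1.0 and spot 5 µl, undiluted and diluted 10-fold and 100-fold, on triplicate 7H10 plates with and without both drugs. Start at 30 µg/ml each, adjusting for BCG if necessary so that the parent grows and a known leaky control does not.

If the complemented strain grows like the parent, continue with your usual controls. If it remains hypersensitive, you have a background defect, possibly an outer membrane leak. In that case, sequence or rebuild the mutant, and attribute poor storage survival to eccC5 only where complementation reverses it.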